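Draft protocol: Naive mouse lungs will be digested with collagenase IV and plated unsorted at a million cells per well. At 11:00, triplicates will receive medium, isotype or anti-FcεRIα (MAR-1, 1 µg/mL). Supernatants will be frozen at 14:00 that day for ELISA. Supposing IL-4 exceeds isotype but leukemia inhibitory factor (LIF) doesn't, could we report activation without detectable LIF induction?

Comments: This negative would rest on one collection, and a lone sample can miss a response that has already subsided. Lung LIF can do just that, standing above controls at 3 hours but not at 24. That error needs a long wait, however, and your incubation lasts only 3 hours, when background is also lower.

An ineffective stimulus wouldn't explain it either. Anti-CD200R3 (Ba13) can leave both cytokines flat, for unknown reasons, but your IL-4 would show that MAR-1 had worked. Findings differ between laboratories, so let your own wells decide whether LIF rises.

1. Run the protocol as drafted.
2. Check each cytokine against its isotype wells.
3. If only IL-4 rises, report activation with no detectable LIF induction at 3 hours.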